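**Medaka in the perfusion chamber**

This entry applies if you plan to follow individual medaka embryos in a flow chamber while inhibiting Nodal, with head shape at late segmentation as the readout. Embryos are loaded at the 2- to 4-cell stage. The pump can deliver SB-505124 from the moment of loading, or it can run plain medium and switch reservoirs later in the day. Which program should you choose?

1. Load in plain medium, because medaka can disintegrate if they meet a Nodal inhibitor before blastula. The evidence is limited to a little in one strain, and the cause is unresolved.
2. Record that any earlier signaling stays uninhibited, since this limits your conclusions.
3. Should a project need that early period, first try both programs on a few siblings with matched solvent controls, because early dosing may prove tolerable.
4. For head shape, choose the delayed program and switch at blastula (stage 11), since waiting costs only hours.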